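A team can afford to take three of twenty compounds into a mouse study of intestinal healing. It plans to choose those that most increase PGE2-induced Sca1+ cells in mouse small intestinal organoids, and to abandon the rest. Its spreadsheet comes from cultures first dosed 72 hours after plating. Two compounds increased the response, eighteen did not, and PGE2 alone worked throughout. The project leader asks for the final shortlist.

1. Can the eighteen be abandoned?

Not yet. Spontaneous YAP activity wanes after roughly 72 hours, so compounds that only sustain it may have been dosed too late.

2. Doesn't the PGE2 control validate the ranking?

No. PGE2 still works after the opportunity for such enhancers has passed.

3. What should determine the shortlist?

Retest all twenty, adding compound on Day 1 and PGE2 on Day 2, and harvesting on Day 3. Rank by (combination − PGE2) − (compound − vehicle), using age-matched wells. Keep a late arm for comparison, since the evidence for timing dependence involves just one compound.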